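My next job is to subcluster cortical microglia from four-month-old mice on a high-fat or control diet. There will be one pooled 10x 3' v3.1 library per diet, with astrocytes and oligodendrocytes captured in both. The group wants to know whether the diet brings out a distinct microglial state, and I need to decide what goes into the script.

Most people would start by correcting ambient RNA, excluding mitochondrial, ribosomal, sex and dissociation genes, and clustering on the rest. That would leave me exposed to Cmss1 and Cdk8. In these cell types they can run high across a whole library, even after correction, and none of those lists catches them. I could end up naming a diet state that mostly records which library the cells came from.

I don't need to test for this before acting, since the exclusion costs so little. I'll append both genes to `exclude`, together with the potentially noisy noncoding RNAs Gm42418 and Malat1. Between feature selection and PCA, I'll run `VariableFeatures(mg) <- setdiff(VariableFeatures(mg), exclude)`.

The counts will stay, so I can still plot both genes, and they could still pass a twofold cutoff in the diet comparison. I must remember that the mice and the preparation differ along with the food. I'll cluster without the two genes and tell the group that calling either one a diet effect requires replicate libraries.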